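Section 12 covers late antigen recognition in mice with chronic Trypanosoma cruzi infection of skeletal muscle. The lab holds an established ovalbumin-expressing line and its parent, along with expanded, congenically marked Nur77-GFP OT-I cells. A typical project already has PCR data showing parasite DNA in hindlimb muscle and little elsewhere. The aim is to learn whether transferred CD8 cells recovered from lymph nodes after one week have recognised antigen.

The usual first move is to compare GFP between nearby and distant nodes. Both choices can mislead. Day-seven GFP in expanded cells can miss a strong response, and distant nodes can be equally positive. These cautions rest on limited Toxoplasma evidence, so check them here.

1. Use time-matched recipients carrying each parasite line, because uninfected mice cannot reveal bystander division.
2. Apply CellTrace Violet after expansion, just before transfer. Dye loss is the deciding measurement because it preserves division history whatever GFP shows.
3. Collect draining nodes, distant nodes and muscle separately on day seven. Low PCR signal does not make any site antigen-free.
4. Select donors by congenic marker, since heavily divided cells merge with the unlabelled host CD8 cells that define full dilution.
5. Compute the percentage of donors fully diluted, then subtract the parental mean from the ovalbumin mean for each node type. A repeatable excess, with experiment as a block, establishes antigen dependence, although recirculation leaves its location open.
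6. Compare GFP between infections, because it is informative only if it separates them.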